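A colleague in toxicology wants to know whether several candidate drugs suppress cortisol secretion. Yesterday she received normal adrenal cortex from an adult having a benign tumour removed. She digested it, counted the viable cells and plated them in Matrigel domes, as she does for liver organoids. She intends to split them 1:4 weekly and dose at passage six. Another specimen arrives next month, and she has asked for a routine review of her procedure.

The most important change is to leave out the Matrigel. Domes suit stem cells that can each found an organoid. Adult adrenocortical cells divide only modestly and make organoids by joining their neighbours, which a gel probably obstructs. When embedded, they tend to grow adherently, and she should expect to lose most at passaging. The next specimen should go into suspension as follows.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, and wash twice with PBS.
2. Mince the cortex and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and filter at 70 µm.
3. Prepare advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Supplement it, in ng/mL, with WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100).
4. Seed about 30,000 cells per well in medium alone. Feed every three days, keeping the floating aggregates, which should appear within a week. Spreading on the plastic suggests a faulty coating.
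5. Divide cells recovered by cells seeded at each passage, and let that figure replace the fixed weekly split.
6. Before dosing, confirm that most cells stain for NR5A1 and CYP11B1 and that ACTH raises cortisol.

She should also dose by passage three, because expansion drops sharply afterwards even when the organoids look healthy. A longer drug list therefore needs more starting wells.

This advice rests on one laboratory's experience and does not exclude every matrix. She can check it by embedding a spare aliquot of the next digest and comparing recovery after passaging. Meanwhile, she should not count on yesterday's domes to supply the screen.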